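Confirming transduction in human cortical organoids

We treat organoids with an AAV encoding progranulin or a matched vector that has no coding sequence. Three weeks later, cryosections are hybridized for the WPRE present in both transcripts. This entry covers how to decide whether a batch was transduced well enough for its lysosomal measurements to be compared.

1. Expect faint dots in controls and filled cells with progranulin, even if controls received more vector. RNA without an open reading frame probably stays nuclear or decays faster, so brightness can falsely suggest underdosing.
2. Outline the territory containing labeled cells, including isolated dots, and divide by total section area. Unlike positive-pixel area, this does not reward filling.
3. Compare vector DNA in early, thoroughly washed organoids before changing doses. This also checks the expectation, which rests on limited evidence from rat brain.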